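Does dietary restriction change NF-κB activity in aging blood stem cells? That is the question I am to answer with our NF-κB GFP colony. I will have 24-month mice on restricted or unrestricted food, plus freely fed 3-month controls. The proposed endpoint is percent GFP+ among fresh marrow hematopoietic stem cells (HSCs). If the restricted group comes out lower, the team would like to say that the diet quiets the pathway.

First I have to know what a lower value would mean. In one NF-κB GFP line, aging itself brings the GFP+ percentage of HSCs down, although endogenous measures collected separately indicate that basal signaling goes up. Only cells that remain in the HSC gate and cross the detection limit get counted as positive. A low value in my restricted mice therefore would not, by itself, show a quieter pathway.

The biggest change I need is to the endpoint. From fresh marrow in all three groups, I will measure HSC Il6 mRNA, HSC surface IL-6R and TLR4, and phospho-p65 in stem and progenitor (LSK) cells. I must consider these as a set, since Il6 and the receptors answer to other regulators too, and old LSK cells are a different mixture from young ones. I will compare the freely fed ages first and then the two old groups.

Next comes a check of our reporter. While sorting total HSCs from untreated, freely fed young and old mice, I will log percent GFP+. Those same cells will go into assays for Il6 and several other NF-κB targets. Should the two age trends conflict, I will know that our percentage cannot be used unaccompanied.

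For inducibility, I will split LSK cells into paired cultures, leave one unstimulated, and give the other 200 ng/ml LPS plus 1 µg/ml Pam3CSK4, reading GFP at eight hours. For colony potential, I will put 500 GFP+ or GFP− HSCs from each group into methylcellulose, replate 5,000 cells twelve days on, and count the second round on day twenty-four.

Those two assays characterize the reporter without choosing among the possible reasons for a decline. Progenitors could respond well and mask silencing in HSCs, and poor replating would not establish that activated HSCs exit the gate in vivo. I will judge the diet by whether the endogenous measures shift together between the old groups.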